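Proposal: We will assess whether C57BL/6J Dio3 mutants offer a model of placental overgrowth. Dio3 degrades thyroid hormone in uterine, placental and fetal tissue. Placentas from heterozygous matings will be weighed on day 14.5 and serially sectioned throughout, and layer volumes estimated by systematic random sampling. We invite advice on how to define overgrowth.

Review: The usual objection, that an oblique section exaggerates thickness, is met by sampling volumes through the whole organ.

My concern is that every available reference shares an environment that the gene regulates. An elevated baseline makes a real increase look slight. In DNA damage assays on differentiated airway cultures, the usual repair inhibitor dose raises control damage, for unknown reasons, leaving less room to see a chemical's effect.

Here the raised controls would be wild-type littermates. At this age, intercross placentas tend to be heavy and fetuses light regardless of genotype, possibly through altered hormone exposure. You might reject a useful model.

Define overgrowth against concurrent wild-type × wild-type matings from your colony, matched for age and parity. Keep intercross wild types as a separate group, and report differences between crosses as well as within litters. Adjust for sex and litter size, and replicate the comparison between crosses by dam.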